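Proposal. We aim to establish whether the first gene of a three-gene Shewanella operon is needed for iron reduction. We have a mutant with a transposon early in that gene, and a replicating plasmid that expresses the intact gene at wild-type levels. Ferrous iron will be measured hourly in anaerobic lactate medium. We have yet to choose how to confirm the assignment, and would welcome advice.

Review. Most reviewers would query overexpression, but your wild-type expression level answers that.

My concern is that the tool meant to change one thing shares sequence with its target. Wherever two such copies meet, they may recombine, and the experiment then changes the neighbourhood as well. Your transposon may shut off both later genes. A crossover beyond it would place a promoter and an intact first gene ahead of them, with the resistance marker still present. Anything from none to all of the recovered iron reduction could then be theirs.

A plasmid bearing just the disrupted gene can revive the rest of an operon in all clones from separate transformations, probably in this way. The evidence is thin and the frequency in Shewanella is unknown, so examine the complemented strain itself. Sample the iron-reduction cultures of wild type, mutant, empty-vector control and complemented clones for RT-qPCR of both later genes. Use junction PCR to seek integrated vector, and chromosomal primers outside the cloned region to seek repair. Assign the function to the first gene if reduction recovers with the others still silent. If they return, move to an unmarked in-frame deletion.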